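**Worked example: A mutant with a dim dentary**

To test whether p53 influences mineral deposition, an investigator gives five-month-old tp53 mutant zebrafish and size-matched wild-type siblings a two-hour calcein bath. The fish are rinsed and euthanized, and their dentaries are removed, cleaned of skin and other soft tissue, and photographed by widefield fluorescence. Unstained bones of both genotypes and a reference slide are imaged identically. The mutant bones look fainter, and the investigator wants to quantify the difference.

Interpretation depends on which tissues lie in the light path. An intact adult jaw bears epidermal breeding tubercles whose dead caps also accept calcein. Their signal is lost within a day when they shed and comes back in one to two weeks. Fish lacking p53 have reduced tubercles, so their intact jaws could look faint despite normal bone. Such images require the tubercles to be excluded by location or optical sectioning.

These dentaries, however, were skinned before imaging. The tubercles left with the epidermis, and the conventional analysis is sound.

Trace each whole dentary in the same orientation and choose an empty area nearby as background. Subtract the background mean from the bone mean, then divide by the mean of the reference slide. To remove autofluorescence, subtract the average value obtained in the same way from unstained bones of that genotype. Average the left and right bones so that each animal contributes one observation, and compare genotypes. A consistently lower mutant value can be read as lower calcein uptake by the bone itself.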